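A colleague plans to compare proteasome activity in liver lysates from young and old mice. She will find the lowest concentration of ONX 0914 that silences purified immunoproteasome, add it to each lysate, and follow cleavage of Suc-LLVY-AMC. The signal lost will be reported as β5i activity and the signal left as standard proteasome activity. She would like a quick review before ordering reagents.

Titrate the inhibitor on purified β1–β2–β5i intermediate too, using the same peptide and a standard proteasome control. Among purified human 20S particles, this intermediate needs more ONX 0914 for full inhibition than immunoproteasome does. If mouse liver particles behave similarly, her dose could credit some intermediate activity to standard proteasome, and if that leftover comes from β5i, she would underestimate β5i too. Should her dose fall short, she should first try a higher one that spares standard β5. Until its source is confirmed, she should report the lysate remainder as "ONX 0914-resistant activity".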